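A lipid biochemist who sees the starting material gone and one radioactive product spot naturally assumes a clean digestion. But the venom enzyme preparation can also remove the radioactive phosphate, probably through a contaminant, leaving another lipid that the detector never sees.

A protein chemist who sees tagged single subunits on a gel assumes that they were single beforehand. Yet they may all have been paired, through sulfur bridges that probably broke during tagging. Both people have credited a reactive step with only its advertised job.

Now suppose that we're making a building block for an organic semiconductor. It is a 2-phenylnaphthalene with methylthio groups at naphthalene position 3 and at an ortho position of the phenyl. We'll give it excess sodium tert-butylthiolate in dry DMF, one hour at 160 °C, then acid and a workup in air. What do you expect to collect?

Our advertised job is removing methyls, and their disappearance from the NMR spectrum is our reassuring spot. It tells us nothing about what else the hot mixture did. Here you need a fact that no analogy supplies. A biphenyl with methylthio groups flanking its central bond can, under this treatment, lose a sulfur and give mostly dibenzothiophene. Our sulfurs sit the same way, so if you answered "disulfide", you may be 32 mass units too high.

I would suspect the fused thiophene, though the precedent is thin and our skeleton differs. To settle it, ask how many sulfurs there are before asking how oxidized they are. Take an accurate mass with soft ionization. Down 28.031 means dithiol, down 30.047 means disulfide, and down 62.019 points to closure. And while you wait, look at the protons next to the biaryl bond. If they have moved strongly downfield, beyond about δ 8, suspect that they now line the bay of a flat ring system.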